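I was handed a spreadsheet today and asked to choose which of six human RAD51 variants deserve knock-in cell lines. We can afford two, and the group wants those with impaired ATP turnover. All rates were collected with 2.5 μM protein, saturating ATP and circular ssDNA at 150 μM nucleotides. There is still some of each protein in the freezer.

Ranking these numbers could make me discard the very variants we want. The reactions contained 60 nucleotides per protomer, and surplus ssDNA can pull wild-type activity down until a variant with roughly half its turnover looks normal.

I need fresh rates near 7.5 μM nucleotides, which gives three per protomer. I'll bracket that with ratios of 0, 1, 2, 4, 6, 10 and 30 for all seven proteins, then shortlist by peak height. Any variant that peaks further right gets a concentration check and a binding assay, because it may have trouble forming filaments.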